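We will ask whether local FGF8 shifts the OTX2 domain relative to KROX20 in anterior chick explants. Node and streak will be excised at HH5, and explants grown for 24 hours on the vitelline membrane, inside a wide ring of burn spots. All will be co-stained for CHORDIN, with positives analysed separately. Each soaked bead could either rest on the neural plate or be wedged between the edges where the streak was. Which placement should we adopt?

Regenerating node tissue is the obvious objection, but your CHORDIN stain already deals with it. My concern is that you are measuring position in a sheet that has been partly cut in two and given room to spread. Freed parts of a growing tissue can fold and travel, carrying their identities with them, so a domain may turn up somewhere new without any cell having changed its fate.

Here the free parts are the halves of the neural plate, and a wedged bead would hold them apart. With an open slot and loose confinement, they fold separately, grow forwards, collide and protrude backwards into the gap. OTX2 often ends up behind KROX20, in several patches. You could credit FGF8 with that rearrangement, or lose a real shift amid it.

Rest the bead on the plate, and change the mounting too, since an empty slot still admits the protruding tissue. Clear away yolk and saline, then push the cut edges together with an eyelash knife until they touch. Using a soldering iron at about 250°C, burn small spots in the membrane all around the explant, close to its edge. Find a distance in pilots that keeps the slot shut without scorching tissue. Recheck contact after placing the bead, and record the orientation. Explants with control beads should show a healed midline and OTX2 in front of KROX20.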